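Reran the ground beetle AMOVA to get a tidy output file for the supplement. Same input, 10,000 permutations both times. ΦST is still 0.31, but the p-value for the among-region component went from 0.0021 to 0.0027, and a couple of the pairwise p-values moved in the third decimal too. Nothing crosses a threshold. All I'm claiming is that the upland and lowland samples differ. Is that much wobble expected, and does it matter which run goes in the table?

Yes, that much wobble is expected, and either run can go in the table. ΦST is calculated directly from your data, so it stays fixed, while the p-values come from random shuffles that differ each time. Your two results amount to about 21 and 27 of the 10,000 permutations being at least as extreme as the observed value. The standard error on a p-value of that size is about 0.0005, so a difference of 0.0006 is unremarkable. The same goes for the pairwise values.

I'd use the second run, since that's the file going in the supplement, and take every number from it so that the text, table and output agree. Give the number of permutations in the methods, along with the software version and the random seed if it's available. There's no need to run it again.

When you write it up, pair the among-region p-value with ΦCT, since that is the statistic that tests upland against lowland. In a hierarchical AMOVA, ΦST also includes differences among populations within regions. Your claim is supported equally well by both runs.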